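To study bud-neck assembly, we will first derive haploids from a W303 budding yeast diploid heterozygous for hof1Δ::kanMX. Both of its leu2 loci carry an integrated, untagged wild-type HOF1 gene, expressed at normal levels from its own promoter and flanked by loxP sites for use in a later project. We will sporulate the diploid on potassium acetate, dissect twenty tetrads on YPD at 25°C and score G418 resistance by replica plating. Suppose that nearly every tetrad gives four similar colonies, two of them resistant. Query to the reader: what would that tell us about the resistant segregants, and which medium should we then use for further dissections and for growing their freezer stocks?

Start with what the replica plate actually detects. Growth on G418 shows that a colony inherited kanMX, and therefore the deletion at the native HOF1 locus. Two resistant colonies out of four is just what a single heterozygous marker should give. Whether those cells lack Hof1 protein is a separate matter.

To settle that, follow the other copies through meiosis. Both leu2 loci carry HOF1, so every spore receives one, however the chromosomes assort. The resistant spores therefore have one working copy, and their sensitive sisters have two. Since the added gene is untagged and normally expressed from its own promoter, similar colonies are the expected result. They cannot show that Hof1 is dispensable, because none of these cells has had to live without it.

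Could the added copy disappear? It is integrated, so it is not shed like a plasmid and needs no selection. The loxP sites allow efficient excision only when Cre recombinase is present, and none has been introduced. Spontaneous recombination between such short sites is far too rare to affect these dissections.

Now consider the medium. Cells that truly lack Hof1 have trouble dividing, and poor growth can favour suppressor mutations that make a sick strain look healthy. That would be a reason to think carefully about growth conditions for a real null. Here the cells are complemented, so that pressure is absent, and nearly complete tetrads of evenly sized colonies show that the present conditions suit them.

The resistant segregants are almost certainly hof1Δ::kanMX haploids complemented by the HOF1 copy at leu2, and their normal growth says nothing about the true null phenotype. Carry on using YPD at 25°C, both for further dissections and for growing the freezer stocks.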